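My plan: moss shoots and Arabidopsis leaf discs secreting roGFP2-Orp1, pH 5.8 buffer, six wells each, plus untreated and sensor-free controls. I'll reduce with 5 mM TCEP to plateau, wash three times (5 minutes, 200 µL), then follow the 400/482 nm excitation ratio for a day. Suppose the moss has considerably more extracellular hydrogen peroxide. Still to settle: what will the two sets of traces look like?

I first wonder whether TCEP could leave the probe unable to respond. It reduces the roGFP2 and Orp1 disulfides to thiols, which is exactly the state needed to sense peroxide, and it doesn't normally cap them. Leftover reductant is the more plausible nuisance. If roughly 10 µL remains at each 200 µL wash, three washes take 5 mM to about 0.6 µM, before the final fill dilutes it again. Diffusion through 100 to 200 µm of wet tissue takes minutes, so the discs may retain somewhat more. Against continuing peroxide production, that might cause a short lag, but hardly a day of silence.

Next I ask what saturates. The apoplast has little capacity to reduce the probe again, so it records cumulative oxidation. Acidity slows thiol chemistry, so I'll take a rough, illustrative rate constant of 300 per molar per second. Then 1 µM peroxide gives a half-time near 40 minutes, and 0.2 µM about three hours. Both are longer than the 15 minutes of washing and much shorter than a day. I should therefore capture the difference if I read promptly, although the moss may start partly oxidised and the endpoints may be indistinguishable.

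Finally, pH 5.8 dims the probe, making tissue autofluorescence more important. The ratio itself is fairly insensitive to pH here, and my sensor-free controls let me subtract each tissue's background at each wavelength.

I expect both 400/482 ratios to fall to a low plateau in TCEP and climb after washing. The moss should rise more steeply and level off sooner, with Arabidopsis following more slowly. Each should approach its untreated control, which will probably stay high and nearly flat because secreted probe is already largely oxidised. With traces scaled between their reduced and untreated levels, the extra peroxide will show as a steeper initial slope and shorter half-time in moss.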